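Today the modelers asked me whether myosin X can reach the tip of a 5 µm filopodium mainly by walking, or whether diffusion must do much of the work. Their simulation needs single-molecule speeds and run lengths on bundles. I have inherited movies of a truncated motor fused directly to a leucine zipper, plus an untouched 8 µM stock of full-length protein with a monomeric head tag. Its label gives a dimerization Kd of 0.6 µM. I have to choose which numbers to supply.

Each track in such movies arises from two joined chains stepping together, so the joint helps determine the numbers. A zipper that disturbs the antiparallel coiled-coil can cut speed on bundles by half or more, which would make the simulation undervalue walking. I want native measurements.

At 7 nM, equilibrium allows only about 2% dimer, which makes the old movies tempting. Yet my stock is over 80% paired, and a sample just diluted starts from there. A borrowed on-rate cannot tell me reliably how quickly that fades. Even with autoinhibition and no cargo, enough molecules can walk.

So I will set up each bundle chamber completely, make its own 7 nM dilution with 1 mM ATP, and load without pause, filming at 10 frames per second. Counts in unbleached fields over time will show my window, and a dilution left waiting will test the still unproven carryover explanation.

The modelers get the full-length speeds and run lengths. I will warn them that my run frequency does not measure the active fraction in cells.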